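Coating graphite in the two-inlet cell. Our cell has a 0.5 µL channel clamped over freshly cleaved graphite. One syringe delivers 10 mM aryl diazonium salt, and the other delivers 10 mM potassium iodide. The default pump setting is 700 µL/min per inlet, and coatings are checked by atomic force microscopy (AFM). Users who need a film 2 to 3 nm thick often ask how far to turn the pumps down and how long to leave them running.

1. Start at 75 µL/min per inlet. Residence time is channel volume divided by total flow, so this gives 0.2 seconds. Thickness peaks at intermediate flow, and a much slower setting can leave just a monolayer, as a very fast one does. The likely reason is that byproduct iodine accumulates and destroys the aryl radicals.

2. Also run 40 and 150 µL/min per inlet, keeping all three durations equal. The optimum is only roughly known and shifts with geometry and concentration. If an outer setting wins, extend the range until thickness falls.

3. Measure AFM steps at one fixed channel position, scratching to bare graphite if necessary, because thickness varies along and across the channel. Raman D/G cannot substitute, since it reports only bonds to graphite.

4. Keep the winning flow and extend the run. This supplies more radicals without raising the iodine concentration. Allow minutes for about 2 nm and a couple of hours for 3 nm.

5. Reserve slow, long runs for jobs where continuous coverage matters most, because they favor dense films.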